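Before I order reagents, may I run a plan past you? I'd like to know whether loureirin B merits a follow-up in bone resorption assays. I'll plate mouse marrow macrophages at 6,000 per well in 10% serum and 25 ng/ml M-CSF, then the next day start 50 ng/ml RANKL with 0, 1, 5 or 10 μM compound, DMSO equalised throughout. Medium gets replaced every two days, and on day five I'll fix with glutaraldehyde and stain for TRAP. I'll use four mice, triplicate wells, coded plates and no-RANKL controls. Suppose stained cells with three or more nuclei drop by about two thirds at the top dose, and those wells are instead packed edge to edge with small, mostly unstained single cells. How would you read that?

A two-thirds fall in multinucleated TRAP-positive cells could come from blocking differentiation, or simply from having fewer precursors, so I'd first ask whether 10 μM kills them or slows their growth. For that to explain the result, the wells would have to be too sparse for cells to meet and fuse. Yours would have grown from 6,000 cells to an edge-to-edge layer that stayed attached through medium changes, so there is no shortage of fusion partners.

The staining helps too. Precursors normally turn TRAP-positive before they fuse, so a block in fusion alone would leave plenty of stained single cells. Mostly unstained ones suggest that they have carried on as macrophages under M-CSF, much as they should in your no-RANKL wells. Matched DMSO and coded plates take care of solvent and scoring bias.

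If the pattern holds across the four mice, I'd read it as loureirin B inhibiting RANKL-driven osteoclast differentiation, probably at an early stage. That would merit the follow-up in resorption assays.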